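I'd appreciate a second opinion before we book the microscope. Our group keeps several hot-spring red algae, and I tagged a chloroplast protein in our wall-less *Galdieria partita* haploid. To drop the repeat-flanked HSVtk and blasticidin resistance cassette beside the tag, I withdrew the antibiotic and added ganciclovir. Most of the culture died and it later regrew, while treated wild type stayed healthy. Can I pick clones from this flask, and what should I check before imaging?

Yes, go ahead and pick clones. Growth in ganciclovir would be suspect in *Cyanidiococcus*, because marker-bearing cells of that alga keep dividing in it and need 5-fluoro-2′-deoxyuridine to kill them. You are working with *G. partita*, for which ganciclovir is effective. Death followed by recovery, alongside a healthy wild type, is what successful selection should look like, and there is no reason to repeat it with another compound.

First, obtain individual clones by limiting dilution in medium without blasticidin. Next, amplify across the cassette site and look for the size predicted for the tag plus one remaining repeat. Confirm that primers within the cassette give no product, using DNA from the marked strain to show that the reaction works. Finally, return a sample of each clone to blasticidin, where it should fail to grow. These routine checks exclude survivors that only acquired an HSVtk mutation.

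Sequence the tagged junction in the clones that pass, and take those to the microscope.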